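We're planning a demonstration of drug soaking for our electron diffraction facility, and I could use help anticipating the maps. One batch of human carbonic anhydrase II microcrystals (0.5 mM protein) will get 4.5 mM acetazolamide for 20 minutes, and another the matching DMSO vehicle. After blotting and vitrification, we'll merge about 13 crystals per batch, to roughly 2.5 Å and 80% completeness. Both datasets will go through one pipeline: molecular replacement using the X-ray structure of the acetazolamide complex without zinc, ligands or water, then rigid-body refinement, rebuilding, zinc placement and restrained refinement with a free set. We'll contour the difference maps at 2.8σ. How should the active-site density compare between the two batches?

Your search model comes from the acetazolamide complex, which raises the question of phase bias. However, the drug's atoms are removed before phasing, and this rigid pocket barely changes on binding. Any memory in the protein coordinates is weak, fades with refinement and is shared by both batches, so it won't create drug density in just one.

Ninefold excess of a nanomolar inhibitor should saturate microcrystals within 20 minutes. Expect the soaked map to show elongated positive density running from zinc past Leu198, fitting the sulfonamide and thiadiazole, perhaps with a weaker acetamide end. The vehicle map should lack that feature, showing at most small peaks for zinc-bound water, other solvent or DMSO.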